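Adding users to a fixed supply leaves less for each. Cells engineered to make the transporter SLC7A11 tend to import less cystine than cells naturally containing just as much. It probably competes with other transporters for a partner needed to reach the membrane. A calibration made without the extra competition then promises too much activity.

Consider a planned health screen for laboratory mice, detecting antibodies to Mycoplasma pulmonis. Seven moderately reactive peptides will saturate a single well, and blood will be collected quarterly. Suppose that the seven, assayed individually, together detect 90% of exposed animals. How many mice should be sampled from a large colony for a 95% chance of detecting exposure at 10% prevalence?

The calculation borrows a figure from components that had no rivals, although they will have to share in use. Plate surface is the scarce partner here, and each peptide is a transporter waiting for its portion. If sensitivity falls, too few mice will be sampled, and an exposed colony may pass.

The analogy stops short of one detail. In human tests, mixed peptides typically read below a serum's best peptide even with ample antigen, probably because antibodies need identical neighbours to bind with both arms. Adding more mixture to a saturated well cannot supply those. Strong peptides lose little sensitivity, but moderate ones may lose twenty points or more.

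Results for small mixtures vary among labs, so measure the loss in mice. Compare mixed and separate wells on the same known sera, with a cutoff set for the mixture from unexposed animals. Then put its measured sensitivity, s, into n = ln(0.05)/ln(1 − 0.1s). A sensitivity of 90% requires 32 mice, whereas 70% would require 42.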